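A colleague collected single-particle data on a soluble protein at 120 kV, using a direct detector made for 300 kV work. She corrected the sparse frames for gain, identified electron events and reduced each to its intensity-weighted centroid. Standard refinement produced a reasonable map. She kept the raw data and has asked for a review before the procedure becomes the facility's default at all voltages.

The main revision concerns events covering about five pixels or more. Although a centroid seems the most precise estimate, low-level charge around these events draws it away from the point of entry. Simulations implicate backscattering. For such events, the geometric centre is worst, the centroid is poor, the brightest pixel is clearly better, and an evenly filled footprint is best. The footprint wins because badly localised electrons then inject less high-frequency noise.

She should return to the thresholded frames and sort the connected events by pixel count. Each size should be reconstructed from the same number of events, with identical particles and alignments. A sharp decline in half-map Fourier shell correlation (FSC) marks the cutoff. Both cutoff and ranking need confirming locally, as they derive from a single detector model.

Below the cutoff, her sub-pixel centroids can stay. **At or above it, each of an event's N pixels should receive 1/N.** This is the p = 0 case of the intensity weighting I^p/ΣI^p, and further weighting adds little.

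Should storage require coordinates, she can flag large events and record their brightest pixels. Their image's Fourier transform must then be multiplied by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before summation. Here NPS denotes the noise power spectrum, and SNR = 2FSC/(1 − FSC) at equal counts.

For validation, she should plot the revised-to-original SNR ratio with all events included and alignments frozen, since knife-edge estimates can be too erratic. She should then repeat the whole workflow from motion correction, where better alignment may turn a slight resolution gain into a few tenths of an ångström. Chromatic aberration may still set the limit.

As for the facility default, the benefit shrinks at 200 kV and is slight at 300 kV. She should avoid spreading every event, which at 300 kV does worse than her present procedure.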